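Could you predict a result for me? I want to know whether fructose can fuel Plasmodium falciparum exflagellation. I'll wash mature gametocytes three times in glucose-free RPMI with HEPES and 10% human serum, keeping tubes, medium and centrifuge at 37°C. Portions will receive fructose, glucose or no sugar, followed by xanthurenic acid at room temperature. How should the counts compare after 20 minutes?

Most people would worry about premature activation during washing, but holding everything at 37°C covers that.

I would look instead at the body fluid common to all your tubes. When the background already meets a demand, further additions have nothing to improve. A nitric oxide donor, for example, shifts the voltage of isolated snail neurons but barely affects them in intact ganglia, whose own nitric oxide probably saturates the response.

Your serum puts roughly 500 µM glucose into every tube, beyond the 300 µM or so that saturates exflagellation. Expect three similar, high counts. Fructose would seem as good as glucose, and sugar would seem unnecessary, though neither had been tested.

Lower the serum to 0.1%, or 10 µL per 10 mL, in both washes and activation media. That leaves about 5 µM glucose, against a half-maximal requirement near 100 µM. Don't go to zero, because exflagellation then varies widely even with abundant glucose, apparently for want of another serum component. Keep the washes brief and equally timed, and include a reference with glucose and 10% serum. Once your glucose tube matches that reference and your no-sugar tube shows no centres, the fructose count will answer your question.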